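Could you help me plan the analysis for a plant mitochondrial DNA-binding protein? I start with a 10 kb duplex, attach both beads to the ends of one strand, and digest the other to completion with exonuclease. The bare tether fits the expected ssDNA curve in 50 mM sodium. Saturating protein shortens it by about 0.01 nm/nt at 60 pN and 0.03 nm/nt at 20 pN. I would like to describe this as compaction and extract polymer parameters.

You can interpret this as compaction. Shortening is ambiguous on force-melted duplex, where protein can couple a slack complement to the taut strand and split the tension between them. Your digestion removed the complement, so one strand bears the full load throughout. Go ahead with the usual analysis.

First, fit each bare tether to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), using kT = 4.11 pN·nm. Expect a contour length L near 0.565 nm/nt, a persistence length p near 0.72 nm and a stretch modulus S near 800 pN.

Next, measure the plateau shortening at a few more forces. Tension opposes compaction, so your larger signal at 20 pN makes sense. Always quote the force with the amplitude.

Then equilibrate with protein at high force and release rapidly, giving the complex little time to rearrange. Fit that curve and compare L and p with the bare values to separate lost contour length from altered flexibility.

Keep the fits above about 10 pN, or allow for secondary structure, whose disruption by protein lengthens the tether.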